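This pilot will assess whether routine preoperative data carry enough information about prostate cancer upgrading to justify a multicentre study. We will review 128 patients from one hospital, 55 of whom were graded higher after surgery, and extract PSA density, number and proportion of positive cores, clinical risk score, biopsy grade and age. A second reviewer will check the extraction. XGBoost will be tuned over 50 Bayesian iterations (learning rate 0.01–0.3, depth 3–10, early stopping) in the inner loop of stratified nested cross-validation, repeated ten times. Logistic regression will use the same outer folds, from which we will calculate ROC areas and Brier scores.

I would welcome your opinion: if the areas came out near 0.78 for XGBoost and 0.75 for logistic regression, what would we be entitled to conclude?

Let's start with where XGBoost earns its reputation: tables with thousands of rows, enough to learn interactions and to distinguish one tuning choice from another. We have 128 patients and a handful of correlated predictors, so deep trees have little to work with and the fifty tuning rounds will partly chase noise. Could that inflate our result? Nesting protects us, provided early stopping and preprocessing never see the outer test fold. Noisy tuning then costs performance without flattering it.

Next we size the gap. With 55 upgraded and 73 not upgraded, each area has a standard error of roughly 0.04, giving an interval of about 0.08 either way. Both comfortably exceed 0.5. The paired difference is estimated more tightly, but 0.03 is still likely to be within its uncertainty. Ten repeats reuse the same men, so we cannot treat them as independent evidence for a winner.

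We should also ask whether everyone can experience the outcome, as an ordinary classifier assumes. Grade group 5 cannot rise, while grade group 1 has the most room, so biopsy grade predicts upgrading partly by definition. If ten men had grade group 5, recognising them alone would give an area of about 0.57. That ceiling is unlikely to explain 0.75, although the full grade gradient could supply a fair share. It is legitimate preoperative information, and a grade-only model on the same folds, omitting men who cannot be upgraded, would show what the other variables add.

We could conclude that routine data discriminate upgrading moderately well in this hospital's surgical patients, which reasonably justifies the multicentre study. We could not claim that XGBoost is better, or that either model is ready for clinical use. We would carry logistic regression forward as the main model, checking calibration and comparing Brier scores with the prevalence-only value of about 0.245.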